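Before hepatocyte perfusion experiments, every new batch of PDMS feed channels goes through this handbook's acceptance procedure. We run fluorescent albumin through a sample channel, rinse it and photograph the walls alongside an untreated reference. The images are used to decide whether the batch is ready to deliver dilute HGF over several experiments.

Wall fluorescence reports retained protein, and PDMS coated with MPC polymer from pure ethanol can glow as brightly as the reference.

1. Make 0.5 wt% Lipidure-CM5206 in one volume of ethanol and nine of chloroform, using a hood. Chloroform's swelling action probably locks the polymer in.
2. Briefly fill, drain and dry the channels to constant weight, since residual solvent injures hepatocytes.
3. Require clearly dimmer walls, even after ethanol cleaning and heat sterilisation, because this blocking should persist.
4. Assay outlet HGF too, since the limited albumin evidence may not transfer.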